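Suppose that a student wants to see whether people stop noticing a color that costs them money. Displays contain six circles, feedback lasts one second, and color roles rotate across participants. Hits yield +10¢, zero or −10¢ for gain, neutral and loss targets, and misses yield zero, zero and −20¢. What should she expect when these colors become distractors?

Begin with the choice that the participant faces, which in one condition lies between bad and worse. The milder outcome probably serves as a reward for whatever secures it. Since a loss hit improves on a miss by 10¢, she should expect roughly as much capture by loss as by gain. She might wrongly decide that attention ignores its own costs.

To make attention costly, she must score every error and timeout as zero. Loss hits should then bring −10¢ eight times in ten and +10¢ otherwise, with gain hits reversed. Although skipping loss targets now pays best, people told only that they can win or lose money largely keep responding. She should equalize hits by always presenting the color with the fewest, and probe for intentional skipping by testing whether capture depends on noticing the color rule. She can then expect a small slowing from gain distractors, and little or none from loss, relative to neutral.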